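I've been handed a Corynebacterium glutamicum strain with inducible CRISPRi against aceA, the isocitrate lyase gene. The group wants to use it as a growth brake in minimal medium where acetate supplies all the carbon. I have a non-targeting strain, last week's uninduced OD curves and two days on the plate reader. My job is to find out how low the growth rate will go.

I should let the cells begin exponential growth on acetate and only then induce. My instinct was to give dCas9 a head start at inoculation, but that could leave the slowest rate almost double what is achievable. Perhaps the least repressed cells win the race out of lag.

How late is too late? Existing lyase needs roughly three doublings to dilute, possibly many more. I'll divide last week's blank-corrected plateau by eight and dose below that reading, as soon as ln(OD) climbs steadily. I'll start from washed, uninduced exponential cells and read every quarter hour for both days.

The number I need is the smallest rolling slope of ln(blank-corrected OD) after dosing, since endpoints might look identical. I'll set it against the slope before dosing and the induced non-targeting strain at the same density, so acetate depletion doesn't fool me. Glucose rescue will check that the block is catabolic.

I'm borrowing from thin evidence in another species, so some wells get inducer from the outset. If the group actually wants the longest lag, those might win.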